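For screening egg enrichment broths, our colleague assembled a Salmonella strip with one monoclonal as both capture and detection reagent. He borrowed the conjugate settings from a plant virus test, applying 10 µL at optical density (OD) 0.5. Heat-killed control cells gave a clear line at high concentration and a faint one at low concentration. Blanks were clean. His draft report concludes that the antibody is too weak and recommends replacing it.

One borrowed recipe cannot establish that the antibody is poor. Too little gold limits color. Yet when one clone does both jobs, more antibody per particle or more particles can hide capture sites and reduce signal, even after washing. Some strips of this design do best near OD 0.5, whereas others, including some for Salmonella, keep improving until background stops them at OD 4–6. The evidence is sparse and the difference unexplained, so he needs to measure his own response.

He should first salt-challenge OD 1 gold over a range of antibody amounts and identify the least that preserves an A540/A620 near 3. Next come blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that amount, with spectra to exclude aggregation. Most importantly, each must be tested at OD 0.5, 1, 2, 4, 6 and 8, plus 0.25 to bracket his setting, all at 10 µL.

Duplicate low positives in egg broth and matching blanks will reveal the strongest stable condition without background. An outermost winner calls for a wider range. Only then should he judge the antibody.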